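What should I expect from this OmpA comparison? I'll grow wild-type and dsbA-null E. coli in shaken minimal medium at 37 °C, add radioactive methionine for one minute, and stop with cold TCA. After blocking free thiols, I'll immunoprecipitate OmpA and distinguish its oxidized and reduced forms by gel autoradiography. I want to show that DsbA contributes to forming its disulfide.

Best answer: Whenever you knock out a pathway and look at its product, ask whether a substitute could fill the gap. Nerves missing two ion channels, for example, still secrete a peptide under strong lidocaine stimulation because another release mechanism takes over. DsbA has a substitute too, probably air, which makes aerated mutants look deceptively well oxidized in steady-state measurements.

But that reaction needs time. Without DsbA, OmpA oxidizes with a half-time of roughly five minutes, and your autoradiograph sees only molecules labeled within the last minute. The older protein, which has had time to catch up, is invisible.

Expect labeled OmpA to be mostly reduced in the mutant and substantially more oxidized in the wild type. Run the shaken cultures as planned, and compare the oxidized fractions.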